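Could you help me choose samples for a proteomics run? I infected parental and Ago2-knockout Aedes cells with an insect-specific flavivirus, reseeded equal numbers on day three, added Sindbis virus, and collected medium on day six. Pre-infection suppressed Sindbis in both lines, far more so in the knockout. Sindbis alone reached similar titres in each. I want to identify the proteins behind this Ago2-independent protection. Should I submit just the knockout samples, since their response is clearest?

Hold the submission, because you have not yet shown that the protection is independent of Ago2. The leading untested explanation is that your first virus injures cells lacking RNA interference. That would lower Sindbis output even if normal exclusion had vanished, and you would be paying to catalogue the proteins of dying cells. Reseeding cannot prevent injury that develops after day three, and the Sindbis-only wells cannot reveal it.

1. Start with the check that decides most. Give each line the first virus alone or a mock inoculum, reseed as before, and follow them through day six with microscopy and MTT.
2. Calculate 100 × infected signal / mock signal within each line. This captures both cell number and metabolism. An affected knockout may lose more than half its signal.
3. Base the proteomics on parental cells, once you have confirmed their condition.
4. Establish persistent infections, passaging until growth and appearance are normal and titres are steady. Allow 10–30 passages, and be prepared to lose the knockout. These cultures also make much less virus, so weaker exclusion there would not isolate the effect of injury.
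5. Repeat the challenge at matched densities. Report log10(Sindbis-only titre / pre-infected titre) beside viability, flagging values near the detection limit.
6. Compare challengers from different families. Suppression found only in injured cultures suggests a nonspecific effect, though healthy cells can exclude unrelated viruses too.
7. Test RNA interference in parental cells using first viruses with and without sequence shared with the challenger. Any added suppression should disappear with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

If both lines stay comparably healthy, include the knockout. If it deteriorates, report probable cytopathic suppression and leave Ago2's role open. The evidence for this problem is narrow and correlational, so let your own viability measurements decide.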